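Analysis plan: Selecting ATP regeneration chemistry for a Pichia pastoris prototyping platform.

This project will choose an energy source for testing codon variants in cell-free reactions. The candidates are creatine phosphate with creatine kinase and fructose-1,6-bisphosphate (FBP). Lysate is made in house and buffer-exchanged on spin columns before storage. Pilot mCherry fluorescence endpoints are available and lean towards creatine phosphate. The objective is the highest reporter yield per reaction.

FBP will not be rejected until tested in fresh lysate that has undergone neither gel filtration nor dialysis. Buffer exchange probably removes glycolytic cofactors, and omitting it can turn FBP's deficit into a roughly twofold lead. Because this expectation is tentative, independent batches will be examined.

Both sources (20 mM) will be assayed in exchanged and untreated portions (35% lysate). After no-template subtraction, FBP-to-creatine mCherry ratios will be calculated separately for each preparation. NAD and phosphate supplementation will not replace the untreated arm, as it appears insufficient and NAD can suppress crude-lysate yield.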